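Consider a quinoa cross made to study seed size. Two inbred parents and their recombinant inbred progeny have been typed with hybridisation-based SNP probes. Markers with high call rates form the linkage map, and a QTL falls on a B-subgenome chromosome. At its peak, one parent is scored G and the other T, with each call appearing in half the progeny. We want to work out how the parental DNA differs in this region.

Most people would begin by amplifying the two B alleles. To see why that is premature, derive the calls from their possible sources.

Suppose the first parent has G on B and T at the homoeologous A site. A probe that prefers B is scored G. Suppose the second parent has lost that B segment. If the probe tolerates A, it now reports T. Half the inbred progeny inherit each state, so loss predicts the same 1:1 ratio as a true SNP. This probe behaviour is a model with little direct testing, but loss makes two checkable predictions.

First, nearby probes that bind only B must fail in the second parent and all T progeny. Their call rate of about 50% excludes them from the map. Therefore, recover discarded markers, order them physically and look for shared failures.

Second, primers binding both subgenomes must yield a mixed product from the first parent and only A from the second. Therefore, sequence that product across distinguishing bases and look for double versus single peaks.

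Compare B alleles only after these checks support B in both parents.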